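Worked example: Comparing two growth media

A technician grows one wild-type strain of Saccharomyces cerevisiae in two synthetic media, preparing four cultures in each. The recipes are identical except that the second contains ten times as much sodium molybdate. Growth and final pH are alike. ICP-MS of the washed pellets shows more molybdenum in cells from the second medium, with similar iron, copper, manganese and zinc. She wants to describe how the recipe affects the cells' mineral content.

Attribute the increase to the larger molybdate supply. Normalize Mo to dry mass and report the ratio between media with a confidence interval, noting that pellets include any wall-bound material.

When yeast given equal molybdate differ in Mo, limited evidence suggests considering iron deficiency, including poor copper supply, even if iron looks normal. Mitochondrial dysfunction is then the chief alternative. Here, however, the same strain received the same iron and copper and simply had more molybdate available. The ordinary reading stands, and iron-status tests are unnecessary.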